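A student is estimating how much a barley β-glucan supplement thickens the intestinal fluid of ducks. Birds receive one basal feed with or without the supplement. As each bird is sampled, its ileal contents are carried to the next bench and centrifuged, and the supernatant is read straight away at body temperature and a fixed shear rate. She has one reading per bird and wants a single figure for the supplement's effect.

The calculation follows from what contributes to a reading. Let B be the typical viscosity on the basal feed, and let the supplement multiply it by F. Fluid from supplemented birds then has viscosity B × F.

Handling multiplies the readings by further factors, s for supplemented samples and c for controls. The observed ratio is therefore R = F × s/c.

Freezing and thawing can make s so small that R approaches 1 even when F is large, probably through β-glucan aggregation. That is when one measures before and after heating at 80°C for 10 minutes, treating controls alike because heat also raises c.

Here, each sample is read directly after collection and is never frozen. Both handling factors can be taken as about 1, giving R ≈ F. Heating has no storage loss to recover and could move the values away from their physiological level.

The ordinary analysis thus applies:

F = exp(mean ln supplemented viscosity − mean ln control viscosity).

She should back-transform the confidence limits likewise and report F as the fold change in supernatant viscosity.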